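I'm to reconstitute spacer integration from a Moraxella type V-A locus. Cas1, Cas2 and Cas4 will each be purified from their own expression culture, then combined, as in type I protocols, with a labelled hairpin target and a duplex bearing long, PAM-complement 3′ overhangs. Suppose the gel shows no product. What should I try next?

I'd be running two consecutive steps in one tube, on the strength of a relative's behaviour. But an enzyme that assists its partner in one family can obstruct it in another, perhaps by binding it or covering its substrate. Here Cas4 must trim before Cas1 can integrate, so obstruction could make me discard good proteins.

With separately purified Francisella type V-A proteins, Cas1 shuts off Cas4, and simultaneous mixing gives no detectable integration. For Moraxella that's only a suspicion, so I'll test both orders. One tube gets everything at once. The other gets about 5 µM Cas4 alone, with DTT, for 30 minutes at 18 °C, then 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C. I'll also compare cleavage with and without Cas1, which should distinguish inhibition from dead Cas4.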